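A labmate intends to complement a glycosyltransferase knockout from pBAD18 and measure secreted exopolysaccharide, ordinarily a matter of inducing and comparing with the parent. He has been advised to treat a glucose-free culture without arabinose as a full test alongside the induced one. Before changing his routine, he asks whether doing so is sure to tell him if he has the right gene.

Yes, it catches a rescue that standard induction would hide, and it works for EAMY_2231 of Erwinia amylovora. That gene restores wild-type secretion when uninduced and leaves approximately mutant secretion when induced, so his usual routine would reject it. The evidence extends to that gene alone, and his could fail under both conditions while still being correct.

He should make the change. The cultures should receive either no arabinose or 0.2% (w/v), with the empty-vector knockout as the negative control, and he should keep both for every phenotype because some traits require induction.

Poor induced rescue calls for one more comparison: the wild type carrying the gene or empty vector, grown both ways. If the induced gene depresses growth or polysaccharide per cell density relative to the induced vector, induction is doing some kind of harm, and the poor rescue is no reason to abandon the gene.

If nothing rescues, he should keep the question open and try intermediate doses or the native promoter. If either culture rescues reproducibly, he should accept the gene and use that condition.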